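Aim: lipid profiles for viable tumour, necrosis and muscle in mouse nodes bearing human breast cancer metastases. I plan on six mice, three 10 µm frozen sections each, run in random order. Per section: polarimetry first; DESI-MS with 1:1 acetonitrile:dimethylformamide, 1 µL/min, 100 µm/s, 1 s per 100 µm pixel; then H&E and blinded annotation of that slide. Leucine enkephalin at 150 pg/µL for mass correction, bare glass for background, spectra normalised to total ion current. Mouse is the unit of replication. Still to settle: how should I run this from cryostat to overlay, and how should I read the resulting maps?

Keep this order, and read each lipid map against the H&E of the same slide. Could the spray spoil the later staining? Acetonitrile:dimethylformamide removes some lipid but leaves proteins and nuclei in place, and at about 17 nL per pixel, tumour, necrosis and muscle will remain recognisable.

Cut unfixed tissue at about −20 °C, keeping OCT off the cut face. Thaw-mount, store at −80 °C, and dry before polarimetry. Acquire DESI in negative mode over roughly m/z 200–1000 with fixed spray geometry. Then fix, stain, scan and register the images using outlines and landmarks. Correct masses to m/z 554.262, exclude background and lock-mass peaks, and normalise.

Expect phospholipid-rich viable tumour, necrosis with fewer intact phospholipids and often more ceramide, and a distinct muscle profile. Omit boundary pixels, since 100 µm can span two tissues. Intensities are relative, so inspect raw counts where signal is weak. Average each tissue within each mouse, make paired comparisons across the six with false discovery control, and confirm key identities by MS/MS.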